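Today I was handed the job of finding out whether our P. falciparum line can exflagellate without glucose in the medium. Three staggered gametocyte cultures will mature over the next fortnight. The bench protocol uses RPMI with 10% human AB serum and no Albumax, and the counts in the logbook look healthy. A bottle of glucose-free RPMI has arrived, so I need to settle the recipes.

Swapping the RPMI alone leaves about 500 µM glucose from serum, enough for full exflagellation. I'm tempted to drop serum altogether, but that makes counts erratic even with glucose, and I need a dependable positive control.

Diluting it to 0.1% should preserve its benefit while leaving only 5 µM glucose, far short of the roughly 100 µM half-maximal point. I'll use that throughout washing and activation in both arms.

I can't assume our pool behaves identically, so I'll titrate it on all three cultures, looking for full counts with glucose and zero without.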